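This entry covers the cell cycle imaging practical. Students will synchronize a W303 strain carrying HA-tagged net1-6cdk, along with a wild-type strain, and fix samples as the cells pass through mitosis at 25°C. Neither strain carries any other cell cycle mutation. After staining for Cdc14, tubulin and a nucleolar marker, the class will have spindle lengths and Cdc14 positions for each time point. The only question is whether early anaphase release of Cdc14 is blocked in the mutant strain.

Use the tagged strain as it is. A tag becomes a concern when the allele is crossed to another mutant and the change in growth is credited to the substitutions. Untagged net1-6cdk suppresses several heat-sensitive mitotic exit mutants in W303, whereas a Myc-tagged version reportedly worsens two, possibly because of the tag or a hidden strain difference. This practical scores only early release, which tagged and untagged versions both block.

1. Grow both strains in the same medium and synchronize them in the same way, so that handling does not create a difference in timing.
2. Release them into the cycle together at 25°C. The expected delay applies at this temperature.
3. Fix samples from before anaphase through mitotic exit. Space them closely enough to resolve a delay of about 10–12 minutes, since widely spaced samples can miss it.
4. Stain both sets together. Tubulin shows the stage of anaphase, and the nucleolar marker shows where sequestered Cdc14 should lie.
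5. For each cell, record spindle length and whether Cdc14 is still confined to the nucleolus. Pairing these measurements distinguishes delayed release from late entry into anaphase.
6. Score the wild type first. It should release Cdc14 in early anaphase, which shows that the staining can detect the event.
7. Plot the fraction of cells with released Cdc14 against time and against spindle length. In the mutant, expect spindles to begin elongating before Cdc14 leaves the nucleolus, with release about 10–12 minutes later than in wild type. Later release is expected, because the allele blocks only the early wave.
8. Record the full genotype, including the tag, so that readers know which strain was examined.

If the mutant shows this pattern, report that early anaphase release is blocked. No strain needs rebuilding for this practical.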